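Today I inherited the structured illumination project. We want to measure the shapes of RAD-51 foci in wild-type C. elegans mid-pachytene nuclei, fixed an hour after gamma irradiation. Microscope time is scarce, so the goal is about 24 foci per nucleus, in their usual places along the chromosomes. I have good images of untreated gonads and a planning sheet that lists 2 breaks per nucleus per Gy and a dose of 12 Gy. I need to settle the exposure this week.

I must base the dose on how many foci actually appear, which is about 0.7 extra per Gy. Using (target − 5) / 0.7, I get roughly 27 Gy. The sheet equates predicted breaks with foci and so overstates induction about threefold. I should expect only a dozen foci at 10 Gy and around 25 at 30 Gy.

Those are one lab's values, and agreement elsewhere is mixed. Structured illumination may also split spots that otherwise look single, so I need a fixed counting rule and my own curve. I will try 0, 10, 20, 30 and 45 Gy at 22 to 24 hours past L4, fix after an hour, and count in three dimensions in at least six gonads per dose over two biological replicates. Then I will interpolate to 24 and verify with another batch.

I cannot simply overshoot, because by 60 Gy foci lose their usual bias toward the chromosome arms. I will try to stay within 30 Gy and check that about 80% still lie in the outer thirds of traced axes.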